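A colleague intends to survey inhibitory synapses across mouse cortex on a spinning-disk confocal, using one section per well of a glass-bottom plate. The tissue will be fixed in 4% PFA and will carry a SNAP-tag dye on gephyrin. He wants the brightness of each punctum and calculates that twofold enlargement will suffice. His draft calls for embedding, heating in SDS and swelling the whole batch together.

A quick run of this draft would report brightness after hot SDS as though it were the original labeling, with no check that the two agree. Heat lowers signal in some systems. Whether it would here is unknown, but the following recipe doubles mouse brain without that step and without visible cracks.

He should anchor with 0.033 mg/ml acryloyl-X in PBS for an hour. Next come 30 minutes of shaking on ice in PBS containing acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each) and 4-hydroxy-TEMPO (20 µg/ml). An hour of polymerization at 37°C and three hour-long washes in pure water finish the preparation.

He shouldn't simply delete SDS from a different recipe. Experience differs among labs, and another gel typically leaves unsoftened brain cracked or misshapen in water.

This preparation resolves synapses by Airyscan, so his spinning disk needs its own check. He should image a spare section before and after swelling. If it is undamaged, its landmark distances double evenly, and its puncta are distinct and measurable, he should fill the plate without using SDS.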